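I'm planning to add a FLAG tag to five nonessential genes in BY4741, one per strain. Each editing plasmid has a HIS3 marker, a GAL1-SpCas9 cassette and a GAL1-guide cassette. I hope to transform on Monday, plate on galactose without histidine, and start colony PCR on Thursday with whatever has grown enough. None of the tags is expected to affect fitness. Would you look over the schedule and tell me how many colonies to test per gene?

Move picking to Friday or Saturday, and take the small colonies. Both your cassettes carry GAL1, and recombination between those promoters tends to produce large colonies that edit poorly. They seem to keep the marker while shedding the burden of editing. Thursday's harvest would favor them over correctly tagged cells, which nuclease expression and repair can slow regardless of the tag.

Spread two dilutions so that you get a plate where crowding doesn't set colony size, and incubate at 30°C. For each gene, restreak ten small colonies, writing down their size first. Add several large ones for the first gene, since the advantage is known from only a few related vectors and yours may differ.

Genotype with primers flanking the whole donor region and call the edited fraction among small colonies p. For a 95% chance of at least one hit in later rounds, test ln(0.05)/ln(1 − p), rounded up. If p is 0.3, that means nine.

Sequence the clean positives, let them lose the plasmid, and confirm that they then grow like BY4741.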